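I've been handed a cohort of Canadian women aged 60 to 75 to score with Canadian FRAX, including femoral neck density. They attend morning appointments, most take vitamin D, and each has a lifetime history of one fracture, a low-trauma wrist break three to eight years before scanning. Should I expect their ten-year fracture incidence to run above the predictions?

Everyone will get the same "yes" for prior fracture, and a coarse label makes me wonder what it covers. A pooled estimate shortchanges a subgroup whose risk is much higher than its companions'. In FRAX, that is why old clinical vertebral or multiple fractures call for 1.3 times the major osteoporotic fracture probability, and multiple fractures for 1.7 times the hip probability.

But those people have to be present for this to matter. Each of these women has a single wrist fracture, which, like a lone hip fracture, needs no correction. I have no reason from their histories to expect an excess. I'll enter "yes", include the density and report both probabilities as calculated, expecting incidence to be broadly in line with them.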